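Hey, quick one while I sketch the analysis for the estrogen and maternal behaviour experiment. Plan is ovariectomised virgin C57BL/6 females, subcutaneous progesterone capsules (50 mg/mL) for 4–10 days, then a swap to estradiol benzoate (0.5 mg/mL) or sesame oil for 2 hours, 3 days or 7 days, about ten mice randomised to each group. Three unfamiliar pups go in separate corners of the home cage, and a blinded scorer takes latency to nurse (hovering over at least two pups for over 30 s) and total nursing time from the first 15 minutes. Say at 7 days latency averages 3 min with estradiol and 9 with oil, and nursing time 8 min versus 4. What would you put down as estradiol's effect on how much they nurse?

Your two measures share the same 15 minutes, so a mouse that starts late has less time in which to accumulate nursing. Before reading 8 versus 4 minutes as a doubling, we need to see how much of that gap the head start could explain.

The estradiol mice start at 3 minutes, leaving 12, and nurse for 8 of them. The oil mice start at 9 minutes, leaving 6, and nurse for 4. Both groups therefore nurse for two thirds of the time remaining. At that rate, a six-minute head start yields four extra minutes, which is the entire difference. For the totals to suggest more nursing once started, the estradiol mice would have to fill a larger share of their remaining time, and they don't.

The averages could also conceal mice that never start. If those are entered as 15 minutes of latency and zero nursing, part of the oil group's delay may really be a lower proportion responding within the test. They contribute neither nursing time nor remaining time, so the two-thirds comparison survives, but you should report the proportion that nurse and analyse latency as time to event, censoring nonstarters at 15 minutes.

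I would put down that seven days of estradiol brought nursing onset forward by about six minutes, with no evident effect on how much the mice nursed once they had begun, at about 67% of the available time in both groups. You can report the raw totals, but they aren't separate evidence of increased nursing. For the analysis, calculate each responder's nursing time divided by her time remaining after onset. Better still, since that fraction is noisy for late starters, record for longer and score a fixed period, such as 15 minutes, from each mouse's own onset.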